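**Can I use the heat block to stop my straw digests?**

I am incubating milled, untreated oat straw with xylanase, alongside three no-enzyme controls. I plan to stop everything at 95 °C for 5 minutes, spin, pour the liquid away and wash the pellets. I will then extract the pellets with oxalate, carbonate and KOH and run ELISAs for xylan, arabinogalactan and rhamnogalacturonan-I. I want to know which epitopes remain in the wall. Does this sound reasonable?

**Best answer**

Yes, go ahead with the heat block.

Heat-stopping causes trouble when you profile the liquid from a digest of un-pretreated biomass. It can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably because protein-linked glycans precipitate. That liquid should be chilled, clarified and frozen instead. You are discarding the liquid and analysing the washed solids, however, and brief heating makes little difference to the profile of untreated solids.

Here is how I would run it.

1. Give the digests and no-enzyme controls the same straw loading, buffer and incubation time.
2. Heat all tubes at 95 °C for 5 minutes, provided that this inactivates your xylanase. Check the supplier's information, since some xylanases are thermostable.
3. Cool the tubes and centrifuge until the solids form a firm pellet.
4. Before discarding the liquid, use a little in a reducing-sugar assay to confirm hydrolysis. Compare it with the no-enzyme controls and an enzyme-only blank.
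5. Wash all pellets in the same way, then dry and weigh them.
6. Extract with oxalate, carbonate and KOH in turn, using a fixed volume per gram and keeping each extract separate.
7. Neutralize the alkaline extracts. Dialyse and lyophilize all the extracts, then redissolve them and measure total sugar.
8. Dry equal amounts of sugar onto the wells, such as 300 ng of glucose equivalents in 50 µL at 6 µg/mL.
9. Block, probe and develop the plates as usual, and subtract the background.
10. Compare digested and control straw for each extract and antibody, judging differences against replicate variation.

Equal sugar loading tells you about each extract's composition, so also report the sugar recovered per gram of straw. Together, these measurements will show what extractable material the enzyme left in the wall.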